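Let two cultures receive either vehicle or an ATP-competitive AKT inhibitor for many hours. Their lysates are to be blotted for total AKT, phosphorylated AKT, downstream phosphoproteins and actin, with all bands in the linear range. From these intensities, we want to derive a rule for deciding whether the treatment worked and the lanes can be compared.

Write a band's intensity as loading multiplied by signal per unit of lysate. Let L be the treated/vehicle loading ratio, and let T, P and D be the fold changes in signal per unit for total AKT, pAKT and a downstream phosphoprotein. The measured band ratios are LT, LP and LD.

Using total AKT to check loading assumes T = 1. That holds in some cells, but a day of 25–50 µM capivasertib makes T less than 1 in gallbladder cancer cells. A correctly loaded lane then looks underloaded. Likewise, pAKT/total AKT changes by P/T, so P = 1 and T = 0.5 mimic a doubling.

Stable actin supplies L separately, giving:

D = (treated band/treated actin) / (vehicle band/vehicle actin).

The same calculation recovers T and P. Although P usually exceeds 1, it sometimes falls, and it cannot settle success because the drug blocks phosphorylated AKT too. D carries the evidence of inhibition.

Estimate all three in about three independent pilots, alongside viability, and set limits from them. Then try first the rule that follows: require L near 1 and D below 1 for both pS6 and a direct substrate such as pPRAS40, and accept T near or below 1.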